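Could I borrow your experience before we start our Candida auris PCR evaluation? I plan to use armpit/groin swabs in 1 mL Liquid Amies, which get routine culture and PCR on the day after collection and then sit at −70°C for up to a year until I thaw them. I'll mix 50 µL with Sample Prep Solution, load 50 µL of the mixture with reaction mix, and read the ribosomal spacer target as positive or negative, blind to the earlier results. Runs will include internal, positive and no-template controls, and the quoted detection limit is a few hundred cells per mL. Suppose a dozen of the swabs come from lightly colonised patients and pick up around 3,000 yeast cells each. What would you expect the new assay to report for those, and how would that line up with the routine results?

It helps to follow those 3,000 cells from the skin. They first have to leave the swab, and some will stay caught in its fibres or attached to skin flakes. If roughly half or more are released, you have about 1,500 to 3,000 cells per mL. Recovery would have to fall to around a tenth to reach your detection limit, which is unlikely with a well-vortexed flocked swab.

Overnight, the cells sit in buffered salts with little to eat. C. auris tolerates that well, so they should still be alive when routine culture and PCR sample them the next day. Removing those aliquots reduces the volume but leaves the concentration about the same.

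Then comes freezing, when ice and concentrated salts may kill some of them. That would matter if you cultured after thawing, but your culture result is already recorded, and PCR needs only their DNA. At −70°C, nucleases are essentially idle, so a year's storage and one prompt thaw should cost far less than the five- to tenfold loss needed to make detection marginal. DNA from any ruptured cells stays in the liquid, which you sample directly.

Finally, your 50 µL takes roughly 75 to 150 cells' worth into the Sample Prep Solution. Only part reaches the reaction, and the cell walls must be opened, but a detection limit quoted per mL of specimen already includes those losses. Each cell also brings multiple copies of the ribosomal spacer.

I would expect all twelve, or very nearly all, to read positive and agree with routine PCR and culture. They should amplify later than heavily colonised specimens but still sit several-fold above the limit. An occasional discrepancy could come from a poorly eluted swab or a culture miss, but I see no reason for a systematic one. Thaw once, vortex well and proceed as planned.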